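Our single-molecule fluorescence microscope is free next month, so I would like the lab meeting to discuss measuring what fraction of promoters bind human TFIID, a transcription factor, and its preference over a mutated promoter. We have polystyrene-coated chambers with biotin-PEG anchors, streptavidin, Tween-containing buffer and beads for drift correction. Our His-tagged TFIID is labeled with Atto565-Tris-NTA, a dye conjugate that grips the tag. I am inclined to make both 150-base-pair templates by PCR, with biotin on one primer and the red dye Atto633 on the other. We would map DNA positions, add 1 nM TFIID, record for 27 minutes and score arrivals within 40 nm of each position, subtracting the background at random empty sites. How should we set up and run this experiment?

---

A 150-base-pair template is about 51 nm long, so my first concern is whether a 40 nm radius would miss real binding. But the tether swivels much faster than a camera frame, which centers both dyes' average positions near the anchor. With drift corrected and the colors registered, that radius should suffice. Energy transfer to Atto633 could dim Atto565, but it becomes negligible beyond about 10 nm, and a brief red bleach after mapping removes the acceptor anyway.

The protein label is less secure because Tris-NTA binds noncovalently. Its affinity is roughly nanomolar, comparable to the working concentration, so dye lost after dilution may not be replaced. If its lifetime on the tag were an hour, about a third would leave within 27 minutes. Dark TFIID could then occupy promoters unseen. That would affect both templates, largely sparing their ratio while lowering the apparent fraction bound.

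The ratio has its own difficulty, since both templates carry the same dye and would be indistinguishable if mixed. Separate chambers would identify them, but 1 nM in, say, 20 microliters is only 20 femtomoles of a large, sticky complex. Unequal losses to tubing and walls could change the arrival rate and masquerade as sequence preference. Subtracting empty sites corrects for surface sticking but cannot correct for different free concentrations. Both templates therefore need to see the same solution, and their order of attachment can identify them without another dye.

That shared dye raises another question, though. Every template carries Atto633 and no empty site does, so anything sticking to it would survive background subtraction. If it caught label at a fifth of positions, true fractions of 30 and 8 percent would read as 44 and 26.

Nothing in the set-up establishes that such sticking occurs. It has been found experimentally that Atto633 can attract Atto565-Tris-NTA, and the evidence is thin and qualitative. Bleaching leaves remnants attached, so it cannot be assumed to help.

I would put a unique restriction site about six bases from the labeled primer's 5′ end. Load and map the templates sequentially in one chamber, digest in the dark, wash, and keep only positions whose red spot vanished. Then add freshly diluted TFIID and record as proposed. As a precaution, compare cut and uncut mutant DNA in a spare chamber, using both free label and labeled protein. I am fairly confident this will measure preference, with the bound fraction reported as a lower limit because some TFIID is dark.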